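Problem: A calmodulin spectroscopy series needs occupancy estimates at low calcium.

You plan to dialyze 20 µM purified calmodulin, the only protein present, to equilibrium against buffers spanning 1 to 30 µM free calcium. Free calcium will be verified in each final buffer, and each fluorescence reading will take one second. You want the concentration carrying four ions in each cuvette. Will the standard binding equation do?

Yes, use the Adair-Klotz equation. Trouble arises when equilibrium loading is used to drive a model of fast CaMKII activation at limiting calcium, with only fully loaded calmodulin allowed to bind. That shortcut can predict far more autophosphorylation than lobe-resolved kinetics. Here calmodulin is alone, at equilibrium, with known free calcium. The one-second reading simply observes a sample that has already settled.

1. Obtain the four macroscopic stepwise association constants, K1 through K4, for your calmodulin at the relevant temperature, pH and salt conditions. If your source lists stepwise dissociation constants, take their reciprocals.

2. Call the verified free calcium concentration c. Use matching units, such as µM for c and inverse µM for the constants. Do not subtract protein-bound calcium, because c is already the free concentration.

3. Calculate four terms: a1 = K1 × c, a2 = a1 × K2 × c, a3 = a2 × K3 × c, and a4 = a3 × K4 × c. These give the abundance of each loading state relative to calcium-free calmodulin.

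4. Add them to form Z = 1 + a1 + a2 + a3 + a4. The fraction carrying four ions is a4/Z.

5. Measure the protein concentration after dialysis, since the sample volume can change. Multiply it by a4/Z to obtain the concentration of fully loaded calmodulin.

6. If you also want the mean number of ions per molecule, calculate (a1 + 2 × a2 + 3 × a3 + 4 × a4)/Z.

7. Repeat for every buffer and check the arithmetic. The five state fractions, including 1/Z for empty calmodulin, should sum to one, and the fully loaded fraction should rise with calcium.

Record the constants and buffer conditions alongside the spectra, and use these equilibrium occupancies for the series.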